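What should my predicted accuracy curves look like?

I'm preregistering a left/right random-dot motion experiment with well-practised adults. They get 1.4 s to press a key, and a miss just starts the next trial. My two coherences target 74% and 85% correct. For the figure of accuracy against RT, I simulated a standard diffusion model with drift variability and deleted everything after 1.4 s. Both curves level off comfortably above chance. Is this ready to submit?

I would redraw it. Give each curve an early peak, then a gradual descent to about 50% at 1.4 s. The easier coherence falls further, so the two meet. Predict very few misses too, around 1% or fewer.

Deleting slow trials assumes that participants ignore the clock. Once they know the window, they appear to require less and less evidence, even when missing is free. Their last answers are nearly guesses, so your endpoint could be about 20 points too high.

Preregister this fit for each person and coherence:

logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0)

Keep b1 ≥ 0 to absorb premature guesses, and grid-search a for the smallest squared error. Report the group confidence interval at 1.4 s, as the final RT bin reads too high.

Look for a steep fall, a near-chance endpoint and rare misses together. Enough drift variability to approach chance would leave too many trials unanswered.

Not every lab finds this pattern, so also run the regression on your existing simulation to see whether it reaches chance spuriously.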